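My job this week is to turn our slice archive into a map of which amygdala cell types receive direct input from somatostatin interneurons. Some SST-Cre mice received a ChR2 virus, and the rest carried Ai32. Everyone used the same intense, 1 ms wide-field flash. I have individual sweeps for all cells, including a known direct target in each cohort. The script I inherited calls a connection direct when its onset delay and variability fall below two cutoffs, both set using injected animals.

I should give each expression route its own latency cutoff and keep the jitter cutoff shared. Reporter axons may reach threshold later, so the inherited script could erase real connections from the map. Relaxing both cutoffs is tempting, but a repeatable lag adds nothing to a standard deviation. A looser jitter rule would just make it easier for indirect responses to pass.

For each cell, I'll measure flash-to-current onset sweep by sweep, inspect the sequence for drift, and calculate the mean and SD. The known direct target in each cohort will set that cohort's latency range. I expect the Ai32 reference cells to be later but about equally tight. Candidates with route-matched latency and low jitter will count as supported direct connections. Those with failures or wide scatter get flagged for follow-up at several light powers.

Support for similar jitter comes from only one pathway, so I'll first compare my reference cells' SDs using a Mann–Whitney test and a confidence interval. Sparsely innervated cell types deserve particular caution.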